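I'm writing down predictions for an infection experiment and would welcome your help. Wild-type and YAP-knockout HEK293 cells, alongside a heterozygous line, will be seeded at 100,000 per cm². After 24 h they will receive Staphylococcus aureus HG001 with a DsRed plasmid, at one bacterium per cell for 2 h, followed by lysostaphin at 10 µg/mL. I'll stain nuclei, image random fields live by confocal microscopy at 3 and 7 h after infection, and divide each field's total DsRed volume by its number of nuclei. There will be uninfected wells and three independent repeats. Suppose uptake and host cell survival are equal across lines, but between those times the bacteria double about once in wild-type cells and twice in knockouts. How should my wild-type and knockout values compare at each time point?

Your comparison depends on a unit of red volume representing about the same number of bacteria in both lines. DsRed can linger in dead bacteria, takes time to mature, and gives blurred outlines that make single cocci look disproportionately large compared with clusters. These errors needn't cancel exactly, since faster-growing bacteria in the knockouts may be dimmer and more tightly clustered.

To erase your predicted difference, though, the detected volume per bacterium would have to be halved in the knockouts. Volume is fairly forgiving of brightness, because daughter cells inherit mature DsRed and still count while they remain above threshold. Substantial plasmid loss over two divisions is unlikely, and lysostaphin lyses extracellular bacteria. As a rough illustration, even if a fifth of the starting volume were dead and stayed fluorescent, wild-type values would rise 1.8-fold and knockout values 3.4-fold, leaving a ratio of about 1.9. These effects could trim the difference but are unlikely to hide it.

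The denominator could also differ, because YAP loss may slow proliferation during the 24 hours after seeding. With equal uptake per cell, however, dividing by nuclei handles a difference in cell number. Between your imaging times, a population doubling roughly daily adds only about 12% more nuclei, and the difference between lines would be a fraction of that. Equal survival removes the larger danger of preferentially losing infected cells from one line.

I would write down approximately equal values at 3 h, since uptake is equal and there has been little time for intracellular growth to diverge. By 7 h, wild-type should reach about twice its 3 h value and the knockout about four times, making the knockout roughly twice the wild-type, perhaps slightly less. Your assumptions don't determine where the heterozygote will fall.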